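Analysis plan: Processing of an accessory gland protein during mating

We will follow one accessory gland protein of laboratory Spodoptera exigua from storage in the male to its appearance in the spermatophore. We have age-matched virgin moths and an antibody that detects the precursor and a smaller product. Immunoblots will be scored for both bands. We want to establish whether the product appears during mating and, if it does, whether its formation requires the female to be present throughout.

Rationale. Spermatophores dissected after mating have formed against female tissues and secretions, so they alone cannot answer the second question. We will therefore also interrupt matings. When his mate is removed five minutes into copulation, an S. exigua male completes his spermatophore outside her, and the accessory gland protein PBP4 is still cleaved in it.

Why should cleavage occur there? The likely explanation is a protease from the male, although female secretions picked up during coupling could supply or activate the enzyme. Our design does not depend on which is true, because either way it tests whether she must remain.

Collection and measurement.

1. We will record when each pair couples and assign it to interrupted or natural mating. The success rate after interruption is not established, so we will allow spare pairs.
2. In the interrupted group, we will gently remove the female at five minutes, keep the male alive and watch him. We will collect the spermatophore only once he has completed it.
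3. In the natural group, we will let mating finish and dissect out the spermatophore.
4. We will freeze both groups at one common interval after the start of coupling, chosen so that both are finished. Cleavage progresses with time, and a difference in age would confound the comparison.
5. We will extract all samples identically and blot them together, with virgin male accessory glands as the reference before transfer.

Interpretation. The primary comparison is between virgin glands and externally completed spermatophores. The natural group will show whether collection method matters for our protein, and we will report any difference in its band pattern. If the product is absent from the glands and present in spermatophores finished outside the female, we will conclude that this processing step does not require her continued presence.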